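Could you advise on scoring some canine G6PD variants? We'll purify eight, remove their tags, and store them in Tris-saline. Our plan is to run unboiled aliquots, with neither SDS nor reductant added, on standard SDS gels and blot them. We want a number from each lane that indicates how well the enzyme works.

Any such number describes a stage on the way to function, and reaching a stage doesn't guarantee finishing. In drug-treated malaria parasites, an early sexual marker can rise although sexual development doesn't, which inflates apparent conversion.

Your early marker would be dimer, and rewarding it could make inactive variants look excellent. Active human G6PD largely dissociates on these gels, to around 70% monomer. Severe variants deficient in structural NADP+ binding can stay dimeric and travel more slowly, probably because their shape changes.

Evidence across labs is mixed, and dog enzyme may differ. Quantify each dimer-region band as its own fraction of the lane, over three runs with canine wild type. Take excess slow dimer as your provisional defect score, and adopt it only if it tracks low specific activity.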